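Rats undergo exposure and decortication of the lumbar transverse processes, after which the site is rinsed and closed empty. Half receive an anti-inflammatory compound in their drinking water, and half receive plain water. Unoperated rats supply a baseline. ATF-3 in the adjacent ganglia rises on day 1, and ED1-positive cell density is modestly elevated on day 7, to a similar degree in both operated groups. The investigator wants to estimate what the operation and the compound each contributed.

Start by writing mean macrophage density as a sum of its sources. Let B be the baseline, S the increase from surgery, C the increase from any implanted carrier, and D the added effect of the drug.

Unoperated animals have density B. Operated controls have B + S + C, and treated animals have B + S + C + D. Control minus unoperated therefore equals S + C.

When controls carry a buffer-soaked collagen sponge, C can be appreciable, because the implant can bring macrophages into nearby ganglia. ATF-3 cannot divide that sum, since it may rise equally with or without the sponge. A separate surgery-only group is then necessary.

Here the site was closed empty and the compound was swallowed, so C is zero. The ordinary comparisons follow directly:

S = operated control − unoperated.

D = treated − operated control.

Calculate both with confidence intervals, using one density per rat. Attribute the shared rise to the operation, and report no detectable effect of the compound if the interval for D includes zero.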